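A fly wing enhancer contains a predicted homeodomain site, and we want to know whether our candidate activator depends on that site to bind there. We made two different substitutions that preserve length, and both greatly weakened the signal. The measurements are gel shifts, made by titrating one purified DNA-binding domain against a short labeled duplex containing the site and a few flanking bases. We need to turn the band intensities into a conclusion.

Ordinarily, one attributes a signal lost after substitution to a lost interaction at that site. This can mislead when the signal is enhancer-driven expression, because a locally damaged complex may disable other inputs that would work if the region were deleted. Here the tube holds one protein and one short duplex. There are no other inputs to disable and no neighboring repressor, so the ordinary interpretation applies without regional deletions or inversions.

The shifted band arises from free protein P binding free DNA D. At equilibrium, Kd = [P][D]/[PD]. The bound fraction is f = [PD]/([D] + [PD]), and substituting gives f = [P]/(Kd + [P]).

Calculate f in each lane as shifted intensity divided by shifted plus free intensity, after subtracting background. Fit Kd for each duplex, using total protein for [P] provided the DNA concentration is well below Kd. If a mutant barely binds, report a lower bound.

A much higher Kd for both mutants shows that tight binding depends on the motif. Whether wing expression needs that binding is a separate question.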